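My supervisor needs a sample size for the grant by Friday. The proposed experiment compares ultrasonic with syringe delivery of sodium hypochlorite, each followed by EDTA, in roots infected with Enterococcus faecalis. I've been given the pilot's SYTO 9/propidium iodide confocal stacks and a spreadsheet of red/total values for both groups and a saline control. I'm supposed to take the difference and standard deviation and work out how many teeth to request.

Before calculating anything, I need to know whether that difference is bacterial. Dentin eroded by hypochlorite and EDTA can fluoresce red with nothing growing in it, brightest at the canal and dimmer farther out. If ultrasound increases erosion, I might power the grant on tissue damage and request too few teeth. Subtracting the undamaged saline group won't help. Support for this artifact is thin and mostly visual, with no established correction, so I need my own measurement.

First, I'll check how the pilot roots were prepared. New ones get no hypochlorite before treatment: saline while filing, sonically activated 17% EDTA for the shortest effective time in a trial run, then ultrapure water.

Second, I'll run sterile roots through both full protocols, alongside untreated sterile and infected roots. Acquisition settings, depths and levels must match. That gives each protocol its own background.

Third, I'll inspect at high power, accepting bacteria within tubules and rejecting halos and diffuse color. Sterile roots must show almost no killing. Otherwise I'll label the imaging confounded and size the experiment on culture counts.

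Fourth, I'll trace the dead-bacteria zone on coronal, middle and apical cross-sections and deduct the lumen, doing likewise for green colonization in infected controls. Area is safer than depth because sclerosis makes penetration uneven around the canal.

Fifth, I'll overlay 16 equal sectors and record what share of the readable ones retain green bacteria where irrigant reached.

Sixth, I'll model areas, logged if skewed, and beta-binomial sector counts on treatment, level and sclerosis grade, with a random tooth intercept. Comparisons stay within levels, since coronal areas can be roughly triple apical ones. Then I can simulate power for a worthwhile difference across candidate tooth numbers.

Friday's number will be marked provisional. The grant will pair extent with survivors and call both exploratory, with little testing even in straight canals carrying one species.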